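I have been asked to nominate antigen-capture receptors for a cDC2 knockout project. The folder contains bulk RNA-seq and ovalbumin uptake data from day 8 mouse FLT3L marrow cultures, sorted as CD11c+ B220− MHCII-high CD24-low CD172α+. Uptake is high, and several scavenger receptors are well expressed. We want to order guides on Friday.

Before ranking genes, I need to know whose RNA this is. The sort omitted CD115 and CX3CR1, so perhaps half the cells were double-positive DC-lineage precursors. They are avid antigen collectors and poor primers, and they contribute macrophage-like transcripts. My shortlist could easily consist of their receptors. Finding Zbtb46 would not reassure me, since they express it too.

I will hold the order and request a fresh sort, stained cold to protect CD115. Within the old gate, I will use fluorescence-minus-one controls to collect CD115− CX3CR1− cDC2s, with CD83 separating mature positives from immature negatives. The double positives will be my comparator. Published proportions are too thinly supported to correct our bulk data with, so I need direct measurements.

For each fraction, I will measure candidate expression and one-hour ovalbumin uptake at 37°C against 4°C. A receptor makes the list only if the double-negative cells express it, even if their uptake is modest. Meanwhile, I am relabelling the existing samples "cDC2-gated cells".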